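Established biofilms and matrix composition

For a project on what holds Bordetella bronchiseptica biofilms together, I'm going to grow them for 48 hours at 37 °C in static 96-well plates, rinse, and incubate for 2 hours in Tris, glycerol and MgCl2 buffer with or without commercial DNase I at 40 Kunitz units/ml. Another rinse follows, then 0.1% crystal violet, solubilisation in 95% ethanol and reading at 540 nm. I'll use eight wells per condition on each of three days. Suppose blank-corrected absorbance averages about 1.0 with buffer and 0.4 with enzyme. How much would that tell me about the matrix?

Let's walk a well through the procedure. Both sets grow identically for 48 hours, then meet the same Tris, glycerol, magnesium and rinses. Tris can disturb outer membranes and rinsing strips loose cells, but magnesium stabilises those membranes and the buffer wells share these effects. Ethanol extraction is also common to both. With only two hours in a non-growth buffer, a difference in growth can hardly explain a 60% drop.

What else comes with the enzyme? Pancreatic DNase can contain traces of protease, and Bordetella uses protein adhesins. However, 40 Kunitz units/ml is roughly 10 to 20 µg/ml of a purified preparation, so any contaminant would be present at a small fraction of that. It would have to detach over half of an established biofilm in two hours. That is much less likely than the enzyme acting on its usual substrate, and nothing described suggests a harmful additive. If we wanted confirmation, a protease-free recombinant DNase would provide it.

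Then we have the stain. Crystal violet binds DNA as well as cells and other matrix polymers, so digestion could remove some colour without releasing any bacteria. For that to explain the whole result, extracellular DNA would have to hold about 60% of the dye in a cell-rich film. A smaller direct contribution, together with the loss of cells that the DNA held in place, is much more plausible.

So we can reasonably conclude that extracellular DNA is an important structural component of these 48-hour biofilms, since digesting it removes about 60% of the stainable material that otherwise survives rinsing. We cannot say that the matrix is 60% DNA. The remaining 40% could be held by polysaccharide, protein or DNA that the enzyme did not reach, and this assay does not distinguish among them.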